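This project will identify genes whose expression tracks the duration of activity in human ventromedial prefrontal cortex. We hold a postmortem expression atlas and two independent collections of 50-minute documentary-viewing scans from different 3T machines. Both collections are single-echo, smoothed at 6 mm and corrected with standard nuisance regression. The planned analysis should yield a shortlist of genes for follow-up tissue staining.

Gene ranking will wait until the timescale map has been validated. Voxels with weak signal beside the sinuses can show prolonged autocorrelation, so an uncorrected screen could favor any gene whose expression varies with distance from the skull base.

First, we will fit a·exp(−bt) + c to voxel autocorrelations spanning about 100 seconds. Duration is the 0.1 crossing, ln[a/(0.1 − c)]/b, and curves with c ≥ 0.1 will be marked as never crossing.

Next, we will divide each voxel's original mean by its temporal standard deviation to obtain temporal signal-to-noise ratio (tSNR). Not every group finds longer durations at low tSNR, so we will inspect that scatterplot in both collections.

The decisive step is to regress duration on tSNR in each collection separately and correlate the leftover maps. Only if they agree will we rank genes against them, using null maps that preserve spatial autocorrelation. Candidates must hold in both collections. Otherwise, we will issue no shortlist.

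Even successful candidates will remain provisional, because artifacts fixed by head anatomy can appear on both machines.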